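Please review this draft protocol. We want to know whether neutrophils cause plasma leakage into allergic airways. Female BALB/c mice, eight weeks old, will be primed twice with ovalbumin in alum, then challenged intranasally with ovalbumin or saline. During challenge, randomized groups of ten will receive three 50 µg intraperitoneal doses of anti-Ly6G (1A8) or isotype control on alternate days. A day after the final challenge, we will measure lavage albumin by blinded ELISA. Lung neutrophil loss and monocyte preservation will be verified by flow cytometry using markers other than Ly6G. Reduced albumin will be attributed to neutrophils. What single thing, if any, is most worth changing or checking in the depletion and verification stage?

Your design already handles the usual problems with neutrophil depletion. Injected 1A8 masks Ly6G and can make surviving neutrophils seem absent, but you identify them with other markers. Incomplete depletion or rebound would show up in your lung measurements, and three doses over about five days leave little time for anti-rat antibodies to interfere. Monocyte loss is mainly a problem with anti-Gr-1, which also recognizes Ly6C, and you are checking monocytes anyway.

The remaining question is whether the antibody could remove another cell that causes leakage. Ovalbumin in alum produces strongly eosinophilic inflammation, and eosinophil granule proteins and lipid mediators can increase airway permeability. Ly6G is usually treated as neutrophil-specific, but my recollection is that a subset of mouse eosinophils expresses it, including in allergen-challenged lungs. I am less sure whether that expression is sufficient for depletion at your dose. Still, eosinophils will probably outnumber neutrophils substantially, so losing even a modest fraction could matter. You would then see neutrophils gone, monocytes preserved and albumin reduced, with every planned check passing despite an ambiguous cause. Neither the isotype nor the saline groups would reveal this.

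You can address it in the same samples. Preserved eosinophil numbers would make this explanation unlikely. A fall would not prove direct depletion, because neutrophils may help recruit eosinophils, but it would mean you could not assign the albumin reduction to neutrophils alone from this experiment.

The one change I would make is to add absolute eosinophil counts to the verification in all groups, gating them as CD45-positive, CD11b-positive, Siglec-F-positive and CD11c-low to separate them from alveolar macrophages. Unnoticed eosinophil loss is a plausible enough risk that your attribution to neutrophils should depend on that result.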